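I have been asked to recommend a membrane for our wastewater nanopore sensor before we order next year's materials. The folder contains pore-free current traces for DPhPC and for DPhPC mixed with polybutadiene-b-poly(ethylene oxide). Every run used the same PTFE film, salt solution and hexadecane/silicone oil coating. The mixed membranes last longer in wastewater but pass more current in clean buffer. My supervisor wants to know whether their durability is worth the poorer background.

Most people would start by weighing lifetime against baseline current, trusting the comparison because the preparation was identical. I can't do that yet. Oil stays behind as the membrane's supporting rim, and these hybrids reportedly leak when it contains silicone oil, although they seal with hexadecane alone. DPhPC accepts either. I could end up rejecting the tougher membrane over an avoidable leak.

I need both compositions on both coatings, with several independent membranes for each pairing. For the new condition, I'll take a silicone-free chamber and film, apply 4% v/v hexadecane in pentane, and allow two minutes for evaporation. Once each membrane has settled for five to ten minutes, I'll rule out an oil plug by capacitance and compute G = [I(V) − I(0)]/V, looking for less than about 0.1 nS.

If only the hybrid on silicone oil conducts excessively, I'll base the purchase on hexadecane-only runs, repeating the lifetime measurements too. I can't simply correct the old traces, because the reported incompatibility comes with no magnitude or established mechanism.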